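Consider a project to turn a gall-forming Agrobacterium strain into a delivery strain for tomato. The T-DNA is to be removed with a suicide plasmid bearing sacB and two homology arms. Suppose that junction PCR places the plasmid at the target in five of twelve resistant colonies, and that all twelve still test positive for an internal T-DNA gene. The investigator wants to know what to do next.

A marked replicating donor is worth trying when integrants never appear despite working selection and delivery, as can happen with Chry5 T-DNA. Here the junction products show that the first crossover has occurred. The T-DNA remains because its removal takes a second crossover.

Grow the five integrants separately without antibiotic and plate them on sucrose. Identify survivors that have lost the plasmid's resistance, then use primers outside both arms to distinguish deletions from revertants, and confirm by sequencing. Ordinary counterselection is the right next step.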